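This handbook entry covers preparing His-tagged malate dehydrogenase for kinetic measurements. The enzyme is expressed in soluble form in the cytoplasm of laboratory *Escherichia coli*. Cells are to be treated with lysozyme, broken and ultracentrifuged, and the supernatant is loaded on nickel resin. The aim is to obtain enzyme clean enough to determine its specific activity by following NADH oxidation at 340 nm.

1. Check which fraction you will keep. Lysozyme timing is a concern for PorK/N envelope rings, which OmpA-like proteins swamp in one *Porphyromonas gingivalis* strain under a lysozyme-first protocol. Those rings are collected in a high-speed pellet, which is digested and washed after lysis. Here you keep the supernatant, so the usual order is right.
2. Resuspend the cells in cold buffer with EDTA-free protease inhibitors, because EDTA can strip nickel from the resin.
3. Add lysozyme to 1 mg/mL and leave on ice for 30 min. Weakening the wall makes the cells easier to break.
4. Sonicate in short bursts on ice, so that heat does not inactivate the enzyme.
5. Spin at 100,000 × g for 45 min. Large envelope particles go into the pellet, which you discard.
6. Load the supernatant on the resin, wash with 20 mM imidazole to remove weak binders, and elute with 250 mM imidazole.
7. Check the eluate on a gel, since other proteins would lower the specific activity. Pool the clean fractions, exchange them into assay buffer and begin the kinetics.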